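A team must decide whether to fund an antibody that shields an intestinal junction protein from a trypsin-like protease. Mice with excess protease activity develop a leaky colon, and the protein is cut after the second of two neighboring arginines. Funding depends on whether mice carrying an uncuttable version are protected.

Such maps usually come from identifying a fragment's new amino terminus. That marks one arginine as P1, the residue just before the cut, without showing that its neighbor is ever used.

**Which mouse should inform the decision?**

Make one with P1 alone changed to glutamine. Replacing both arginines seems safer, but may add little resistance while crippling the protein. The colon would then leak anyway, and a useful antibody could be abandoned. Alter the neighbor only if tissue blots from the disease background still show substantial cutting.

**The variant is abundant, reaches junctions and dimerizes. Is it functional?**

That remains unknown, because a nearly inactive protein can pass all three checks. Even the preference for glutamine comes from work on a single protein.

**What would make the protection test believable?**

Examine otherwise normal homozygotes beside wild-type, substrate-null and protease-null mice, scoring lifespan, colon sections and tracer leakage. A match to the substrate null means that the allele cannot answer the funding question. A match to the protease null suggests that some cleavage is necessary, so assess protection before those defects emerge.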